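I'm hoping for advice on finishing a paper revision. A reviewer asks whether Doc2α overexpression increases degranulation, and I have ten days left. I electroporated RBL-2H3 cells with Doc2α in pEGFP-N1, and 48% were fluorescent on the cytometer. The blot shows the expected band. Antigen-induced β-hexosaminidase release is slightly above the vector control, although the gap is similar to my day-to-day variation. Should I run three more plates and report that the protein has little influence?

Change the cell population before running more plates. Over half your cells lack detectable construct yet still release enzyme, pulling the result toward the control value. Repetition cannot remove that bias.

Fortunately, pEGFP-N1 makes cells resistant to G418, and useful enrichment comes much sooner than a stable line does. A day's treatment can take a culture like yours to somewhere near 90% positive.

Scale up both transfections at least twofold. Rest them overnight and through to the 24-hour mark, then add G418 at 0.6 mg/ml to Doc2α and vector dishes alike. After another 24 hours, wash off the casualties and seed equal numbers of live cells with IgE. Stimulate as before, dividing released activity by released plus cell-associated activity. Keep antigen-free wells for both constructs.

Only one laboratory's work backs this schedule, so retain untreated dishes and confirm that selection raises both the fluorescent fraction and the band intensity per microgram of lysate. Include Munc13-4 as well. If that known enhancer works and Doc2α still does little, you have a defensible reply.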